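## Covalent pickup can cost you force

In atomic force microscopy of polyproteins on maleimide-thiol anchors, covalent pickup gives a lower maximum detachment force than a strong reversible handle. Expect the reversible handle to exceed 2 nN. The covalent shortfall is bench experience, so do not assume a particular size for it. If you need the highest forces, keep the reversible handle.

This is not a like-for-like comparison, because the polyprotein and tip protein differ too, and either could contribute.

## Possible reasons

One possibility is loading history. Stretching can trigger ring hydrolysis, which strengthens a maleimide-thiol adduct. A reversible handle lets anchors be pulled repeatedly, whereas a covalent tether is pulled once and may break while its anchors are still weak. Alternatively, another link may fail first, or single-use pickup may yield fewer tethers and therefore a lower maximum.

## If pickup must be covalent

If you need both covalent pickup and the highest forces, pull one construct on untreated anchors and on anchors hydrolyzed at both ends, using one surface batch, matched loading rates and similar event counts. Compare medians and upper percentiles, since maxima grow with sample size.

Hydrolysis in mildly alkaline buffer after conjugation is the first fix to try. Adopt it if forces rise and the protein stays intact, bearing in mind that pH 9 can damage sensitive links such as intramolecular ester bonds. Otherwise, confirm that hydrolysis occurred and look for another weak link.

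## Reading the traces

Accept only single tethers with the expected fingerprint, such as four unfolding steps of about 18 nm for four marker domains of that size. Faster pulling raises detachment forces, so calculate the loading rate as retraction speed times the slope of force against piezo displacement just before rupture. If a domain never unfolds, report its stability only up to the forces those tethers reached.

## How far this holds

The drop applies to SpyTag/SpyCatcher versus Fgβ/SdrG, with polyproteins of GB1 and the Cpe0147 C1 domain. The conditions are aminosilane and maleimide-PEG on glass and silicon nitride, in PBS at 22 °C, with a standard speed of 1.6 μm/s for reversible pulls. Check before relying on it with other handles, proteins or surfaces. Covalent pickup remains sensible when it replaces a weak handle that releases well before the anchors fail.

## What to do by default

Use the strong reversible handle for nanonewton pulling on maleimide-thiol anchors, and set your force range from a pilot run.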